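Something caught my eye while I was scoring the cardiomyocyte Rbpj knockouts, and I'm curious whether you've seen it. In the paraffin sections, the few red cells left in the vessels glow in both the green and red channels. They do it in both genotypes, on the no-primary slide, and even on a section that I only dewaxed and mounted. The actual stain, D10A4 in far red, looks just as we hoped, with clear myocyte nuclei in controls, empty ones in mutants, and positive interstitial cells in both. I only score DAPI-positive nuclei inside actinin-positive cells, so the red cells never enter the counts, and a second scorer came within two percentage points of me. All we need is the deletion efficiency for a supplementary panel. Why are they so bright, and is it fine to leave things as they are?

Yes, it's fine to leave things as they are. This is red cell autofluorescence, which is very common in paraffin sections, and your dewaxed-only slide confirms that it has nothing to do with the antibodies.

Red cells are packed with hemoglobin, and aldehyde fixation and processing generate fluorescent products from that dense protein and from heme breakdown. These excite and emit over a broad range, so the same cells appear in both green and red. The glow is usually much weaker in far red, where you have put RBPJ.

It can't inflate your counts, because mature mouse red cells have no nuclei and you require a DAPI-positive nucleus inside an actinin-positive cell. The positive interstitial cells show that the stain worked in the mutant sections, and agreement within two percentage points shows that the scoring is reproducible. There is no reason to quench or restain.

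For the panel, report the percentage of RBPJ-negative myocyte nuclei per animal for both genotypes, and use matching display settings. If red cells appear in your chosen field, just add "Erythrocytes within vessels are autofluorescent and were not scored" to the legend.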